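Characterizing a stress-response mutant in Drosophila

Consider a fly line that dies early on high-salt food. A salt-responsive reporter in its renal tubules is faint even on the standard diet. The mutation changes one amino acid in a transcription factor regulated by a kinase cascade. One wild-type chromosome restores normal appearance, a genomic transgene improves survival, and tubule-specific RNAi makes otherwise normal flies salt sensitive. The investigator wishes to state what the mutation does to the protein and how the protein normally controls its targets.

The RNAi was performed only in normal flies, and it was compared with the mutation only by survival. This matters because some signal-regulated factors repress at rest and activate on stimulation. Flies lacking such a factor cannot induce protective genes, while flies with a permanently repressing form keep those genes shut. Both die on salt. Recessiveness and rescue do not separate them, since wild-type protein may displace the altered form.

The most informative experiment is to deplete the factor in the mutant. Express the hairpin in mutant and wild-type backgrounds alongside matched empty-vector controls, and record reporter signal apart from survival. A recovering signal means that the mutant product causes the defect by its presence. Survival should improve only toward that of a null. A negative result counts only when depletion has been confirmed.

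Next, secure null alleles, ideally two of independent origin. Where depletion restores the signal, one source is to mutagenize the line and sequence bright revertants for intragenic stop codons. Compare wild type with m/m, m/+, m/null, null/+ and null/null, where m denotes the missense allele. Harmful activity is indicated when m/m and m/null both exceed null/null in severity.

Use the nulls to establish normal function. Assay several native target transcripts in null and wild-type tubules on both diets. Failure to respond to salt demonstrates a positive role. Ordinary levels on standard food do not rule out repression, which background signaling may already relieve.

Finally, remove both the factor and the upstream kinase. Recovery of the kinase mutant's low basal expression reveals repression in the absence of signal and, combined with failed induction, supports a switch. Recovery that falls short of the factor's single null suggests additional pathway outputs. Reintroducing the normal factor should undo the recovery.

Assign neither class nor regulatory direction beforehand. The precedent is a single worm gene, and the fly allele may well be an ordinary loss of function. Accept that reading if it never exceeds the null in severity and persists through effective knockdown.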